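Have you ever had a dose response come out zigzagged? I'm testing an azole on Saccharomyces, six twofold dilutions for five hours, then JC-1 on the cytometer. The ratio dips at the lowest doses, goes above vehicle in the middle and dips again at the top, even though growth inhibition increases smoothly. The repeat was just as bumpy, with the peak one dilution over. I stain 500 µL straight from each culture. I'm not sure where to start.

My best bet is unequal cell numbers. After five hours of graded inhibition, each 500 µL contains a different amount of yeast, so the dye available per cell varies, and JC-1 aggregation is very sensitive to that. Count each culture, wash, and resuspend at a million cells per mL in buffer with the same carbon source. Add JC-1 from one freshly mixed batch, starting around 2 µM for 20 to 30 minutes at 30°C.

Next likeliest is uneven staining time or precipitated dye, which could also explain the moving peak. Stagger staining, randomize the run order, and read vehicle tubes first and last. Azoles also alter membrane permeability, efflux and clumping, so gate singlets and inspect red and green separately. Check viability in a parallel tube, since the top dip may be real damage.

The quickest test is to stain one untreated culture at four twofold densities, in triplicate. A ratio that changes with density implicates loading, while scattered replicates implicate handling.

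Then repeat the series with matched solvent and a 20 to 50 µM CCCP control at each dose. If the bump survives and CCCP abolishes it, it may be real, and a shift of one dilution is ordinary. Confirm it with rhodamine 123 or, better, oxygen consumption, which avoids dye uptake altogether.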